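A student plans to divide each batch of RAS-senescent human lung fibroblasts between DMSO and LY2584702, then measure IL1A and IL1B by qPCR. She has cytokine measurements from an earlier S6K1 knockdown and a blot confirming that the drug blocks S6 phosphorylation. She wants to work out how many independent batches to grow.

Start by assuming a small reduction, perhaps r = 0.2. Knockdown would mislead: losing either S6K lowers cytokines with phospho-S6 nearly intact, whereas LY2584702 suppresses phospho-S6 and barely lowers these transcripts.

Each PCR cycle doubles the product, so retaining a fraction 1 − r delays detection by δ = −log2(1 − r), here 0.32 cycles. Averaging n paired differences with standard deviation s gives standard error s/√n. Reaching 80% power at two-sided α = 0.025 then requires about 9.5(s/δ)² + 3 batches. The 20% is a judgment resting on one model, so pilot the drug.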